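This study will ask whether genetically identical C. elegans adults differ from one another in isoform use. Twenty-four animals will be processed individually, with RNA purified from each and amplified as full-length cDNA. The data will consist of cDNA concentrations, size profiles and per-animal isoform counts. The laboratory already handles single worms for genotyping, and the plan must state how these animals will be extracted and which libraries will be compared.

An analysis built on the genotyping lysis could mistake broken transcripts for differences in isoform use. Heating C. elegans in detergent and proteinase K before shearing and purification gives degraded RNA, with either a shredder column or a bead mill. In pools, the RNA Quality Number (RQN) is about 5 out of 10, although the yield resembles that of an intact preparation. Concentration therefore cannot qualify a sample.

No animal will undergo heated digestion. We will use the following procedure, which gives an RQN of about 10 in pools and is one way to obtain usable libraries from individuals.

1. Each worm will be transferred in 10 µL of RNAlater to its own 2 mL tube, precooled on dry ice and holding one 5 mm stainless steel bead. Pools will be transferred in 30 µL.
2. Tubes will stay on dry ice for 15 minutes and then stand at room temperature for 2 minutes.
3. Each will receive 600 µL of RLT buffer and be milled in a TissueLyser LT for 4 minutes at 50 Hz.
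4. Lysates will be spun for 3 minutes at 16,873 × g, and each supernatant mixed with one volume of 70% ethanol.
5. RNA will be purified on RNeasy Mini columns and eluted in 30 µL of water.

One worm supplies too little RNA for a routine integrity measurement. The operator will therefore first practice on three pools of about 30 worms, recording yield and aiming for an RQN of at least 8. A control pool will then accompany each batch of individuals, and every animal's cDNA size profile will be inspected.

If a control pool scores poorly, we will look for RNase contamination or handling delays and repeat that batch. If it reaches 8, individuals whose profiles are not dominated by short fragments will enter the isoform comparison.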